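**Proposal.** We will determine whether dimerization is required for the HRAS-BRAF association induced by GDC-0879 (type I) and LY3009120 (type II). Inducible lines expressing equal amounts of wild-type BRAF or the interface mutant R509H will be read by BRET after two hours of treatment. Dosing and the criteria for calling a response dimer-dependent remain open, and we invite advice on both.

**Review.** Most readers would ask about poor mutant expression, but your matched lines answer that. My concern is that everything rests on one substitution being selective. Because a protein's activities share structural supports, removing one can weaken another, and the first then seems more necessary than it is. An influenza polymerase mutation aimed at RNA cap binding also disrupts a host contact, which probably contributes to a mobility change easily blamed on caps.

Your hidden variable is affinity. R509H binds type I inhibitors around four- to sevenfold less tightly, but binds type II inhibitors normally. GDC-0879 could look uniquely dimer-dependent because less of it is bound.

Please make the first aim a Ki measurement for each compound on both purified kinase domains. Set the dose ranges from those values, and monitor cellular dimers throughout, since type II drugs can still pair this mutant. State that a lost response will count as dependence only where affinity holds and dimers disappear, and will otherwise be reported as unresolved.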